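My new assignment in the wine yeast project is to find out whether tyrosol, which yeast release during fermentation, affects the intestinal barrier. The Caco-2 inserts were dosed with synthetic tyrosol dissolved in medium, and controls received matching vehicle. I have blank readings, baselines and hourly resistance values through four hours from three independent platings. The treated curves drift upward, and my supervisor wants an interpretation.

An early rise in a yeast project makes me check what actually went into the wells. If it had been a live suspension, I would distrust these hours, because yeast cells lift resistance nonspecifically and can hide junctions that are coming apart. Their buildup on the epithelium is the suspected reason, and I would need dye flux to get an answer.

These wells received a dissolved synthetic compound, though. Nothing in that dose can settle and multiply, so I can treat this as a normal resistance experiment.

I'll subtract the blank, multiply by membrane area and express each insert as a percentage of its own baseline. Then I'll average the inserts within each plating and compare tyrosol with vehicle over time, counting the platings as my three replicates. As always, I'll check that both groups were read at the same temperature and pH.

If the difference holds across platings, I'll write that tyrosol increased resistance, consistent with a tighter barrier to ions at this dose. The existing measurements are adequate for that claim.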